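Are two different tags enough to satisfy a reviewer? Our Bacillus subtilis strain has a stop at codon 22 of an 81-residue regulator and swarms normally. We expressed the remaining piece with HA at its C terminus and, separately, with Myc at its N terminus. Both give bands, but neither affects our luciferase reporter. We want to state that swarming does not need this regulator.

Both tags could be disabling an active peptide, since each adds nearly half its length. The bands establish only that the fusions accumulate. Nobody knows how common this is, so take the tags off.

Run the exact codon 22 allele beside wild type, an empty control and a null with every in-frame start removed. With normalized luminescence, retained activity is (null − mutant)/(null − wild type). A result around one means your mutant still functions, and around zero supports loss. Base your swarming claim on the strain that makes no peptide.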